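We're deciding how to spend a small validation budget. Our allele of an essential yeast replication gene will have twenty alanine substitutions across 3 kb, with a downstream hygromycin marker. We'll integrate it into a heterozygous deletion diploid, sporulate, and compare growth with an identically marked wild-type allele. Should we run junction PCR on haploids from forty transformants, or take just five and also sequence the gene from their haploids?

An effect of the marker on expression is the usual worry, but your identically marked control covers it. The weaker point is using the boundaries of an insertion to vouch for everything inside, when the cell holds another version of that interior. Edits can be replaced by the resident sequence while the boundaries stay correct, probably through recombination or repair.

In your diploid, the undeleted chromosome carries all twenty original codons. Forty good junction results could therefore include incomplete mutants, and you couldn't tell which. Worse, if the full allele kills, recovering live haploids selects for those that have lost critical changes or been otherwise rescued. You could report normal growth for a lethal allele.

Choose the five. Replacing the deletion doesn't ensure that every substitution came along, so read the entire gene from each haploid's genomic DNA before interpreting growth. Mixed peaks suggest an extra wild-type copy. Look for four viable spores and 2:2 marker segregation, and if marked spores die, sequence the integrated allele in their parent diploid, which may be your complete mutant. If the same sites revert repeatedly, introduce the allele with its own promoter on a centromeric plasmid, verify it in deletion haploids, and compare with wild type carried the same way.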